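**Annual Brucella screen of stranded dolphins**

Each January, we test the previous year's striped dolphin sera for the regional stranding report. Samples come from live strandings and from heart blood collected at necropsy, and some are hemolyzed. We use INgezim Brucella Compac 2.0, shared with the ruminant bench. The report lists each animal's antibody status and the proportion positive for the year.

1. **Load 5 µL serum with 95 µL diluent, in duplicate, for a final 1:20.** Ruminant dilutions inflate dolphin seroprevalence, probably through nonspecific or cross-reactive blocking. False positives approach a quarter of unexposed animals at 1:5 and persist at 1:10. At 1:40, true positives can be lost.
2. **Score inhibition against 40%.** Use 100 × (1 − sample optical density / negative control optical density). The dilution change needs no new threshold.
3. **Verify the setting before first reporting.** It rests on few confirmed cases. Titrate culture-positive sera and dozens of negatives in twofold steps from 1:5 to 1:40, choosing the best detection with no false positives.
4. **Take those negatives from managed dolphins.** Require prior negative tests, no wild contact and no compatible disease, since strandings may have been exposed.
5. **Follow up reactors by culture and PCR, favoring cerebrum and cerebrospinal fluid.** Antibodies show only exposure, and a negative Rose Bengal cannot exclude infection.
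6. **Give confidence intervals and call the dilution provisional.** Early responses and degraded sera may behave differently.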